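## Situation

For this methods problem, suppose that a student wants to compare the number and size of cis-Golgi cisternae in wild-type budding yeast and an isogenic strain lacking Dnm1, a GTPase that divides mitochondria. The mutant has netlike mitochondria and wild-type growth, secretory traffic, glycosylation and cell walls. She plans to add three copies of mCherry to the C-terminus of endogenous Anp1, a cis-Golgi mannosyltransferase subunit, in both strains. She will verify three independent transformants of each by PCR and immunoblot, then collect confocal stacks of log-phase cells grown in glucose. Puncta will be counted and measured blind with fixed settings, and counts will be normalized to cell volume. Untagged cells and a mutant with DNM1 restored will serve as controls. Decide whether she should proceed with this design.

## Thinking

What she will actually record is red spots per unit volume and their apparent size. For those to represent cisternae, tagged Anp1 has to reach the early Golgi, leave it reasonably undisturbed, and shine brightly enough to be detected equally in both strains. I need to find a step that could differ between genotypes while the Golgi itself stays the same.

The tag is my first suspect. Three copies of mCherry are bulky, and I know Anp1 belongs to a complex that builds cell wall mannan. A partly disabled version might be harmless in wild type but troublesome in a mutant with weak walls or strained secretion, creating a difference that rescue would even appear to confirm. But this mutant has normal glycosylation, walls, traffic and growth. I see no existing weakness for the tag to aggravate, so a mild tagging effect should be shared.

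Could brightness masquerade as number or size? With fixed thresholds, less Anp1 would mean fewer and smaller spots. Her immunoblots should reveal a substantial change in abundance or cleavage, though. mCherry matures fairly slowly, but equal growth rates should leave similar fractions fluorescent. Some might accumulate in the vacuole, yet that usually looks like a broad glow, and normal traffic gives me no reason to expect more in one strain.

I also wonder whether the mitochondrial net could add background or crowd the cisternae together. The mitochondria carry no label, and untagged cells will show any autofluorescence. Budding yeast cisternae are dispersed rather than stacked, so they are generally countable. Their sizes lie near the optical limit, which makes the measurement an apparent size, but the same blur applies to both strains.

Cell size differences are handled by normalizing to volume. An odd clone should stand out among three transformants, and restoring DNM1 tests whether any difference belongs to the deletion instead of a stray mutation.

I can't find a credible route to a false difference that her design leaves open. I'm fairly confident she should proceed exactly as planned.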